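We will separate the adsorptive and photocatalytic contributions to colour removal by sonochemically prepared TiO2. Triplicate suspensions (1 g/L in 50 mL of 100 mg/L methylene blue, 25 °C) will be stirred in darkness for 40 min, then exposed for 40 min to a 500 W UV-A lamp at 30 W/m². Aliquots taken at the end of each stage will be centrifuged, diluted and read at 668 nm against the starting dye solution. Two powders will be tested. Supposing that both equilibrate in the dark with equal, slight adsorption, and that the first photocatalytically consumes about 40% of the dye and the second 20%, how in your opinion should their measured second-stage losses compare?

Your 50 mL holds 5 mg of dye, roughly 16 µmol, so the two powders would consume about 6 and 3 µmol. Assuming an illuminated area of around 20 cm², the lamp delivers about 140 J in 40 min, or roughly 400 µmol of photons. The better powder therefore needs an apparent quantum yield of around 1.5%, which is plausible, and light supply does not force the two results together.

Direct bleaching by the lamp could add to both losses and compress their ratio. An extra ten percentage points would turn 40:20 into 50:30, for example. However, methylene blue absorbs mainly in the red and below about 320 nm, with only weak absorption across most of the UV-A. Its photolysis is inefficient, and TiO2 at 1 g/L competes strongly for those photons. The 500 W rating matters little when the sample receives only 30 W/m². I would expect a couple of percentage points at most, giving something like 42:22. An irradiated dye-only sample would provide a generous estimate, since it lacks the powder's shielding.

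Oxygen could also run short, slowing the faster powder or allowing reversible reduction to colourless leuco dye. The liquid initially holds roughly 13 µmol of O2. That would not support extensive mineralisation, but destroying the chromophore takes only the first oxidation steps, and stirring in air replenishes oxygen throughout. Any leuco dye would also tend to reoxidise during centrifugation and dilution.

The first powder should therefore show about twice the second-stage loss of the second, roughly 40 versus 20 percentage points of the starting absorbance. Subtract each final reading from its own end-of-dark reading, keeping the starting solution as the denominator. With adsorption slight, equal and already equilibrated, that difference is a fair measure of photocatalytic colour removal.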